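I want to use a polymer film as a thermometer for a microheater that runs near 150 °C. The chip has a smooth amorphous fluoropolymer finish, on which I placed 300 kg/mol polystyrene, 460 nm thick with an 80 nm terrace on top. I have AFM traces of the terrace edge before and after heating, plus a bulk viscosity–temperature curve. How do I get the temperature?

Such traces arise as surface tension drives both shear within the film and sliding over the coating. For polystyrene above roughly 100 kg/mol on this surface, the slip length b plateaus at 300–350 nm, a scale set by monomer size times monomers between entanglements. Tens of nanometres suits only short chains. Your mean thickness h₀ is 500 nm, so flow is faster by 1 + 3b/h₀ ≈ 3. Triple the no-slip viscosity before consulting your curve, or the heater will seem too hot. Confirm with an identical film on bare silicon heated alongside.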